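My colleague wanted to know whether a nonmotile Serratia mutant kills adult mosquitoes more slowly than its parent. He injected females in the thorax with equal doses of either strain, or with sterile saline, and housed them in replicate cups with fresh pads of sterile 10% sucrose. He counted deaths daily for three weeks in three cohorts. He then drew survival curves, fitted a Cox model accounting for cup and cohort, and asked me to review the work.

Most people would start by comparing the curves just as he did, and here that is right. Extra care is needed when dense bacteria in sugar are the only drink, because water restriction then adds to mortality, unequally across strains. That design calls for separate water, with matched cups lacking it for comparison. His bacteria went in by needle, however, and every mosquito had clean sucrose solution, which also supplies water. The saline group covers the injection injury. I recommended reporting the hazard ratio and its confidence interval as planned.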